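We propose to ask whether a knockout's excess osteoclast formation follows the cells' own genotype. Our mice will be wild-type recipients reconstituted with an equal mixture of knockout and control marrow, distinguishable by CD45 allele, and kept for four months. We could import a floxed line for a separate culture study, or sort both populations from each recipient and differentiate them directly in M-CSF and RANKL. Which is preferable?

My first concern on review was that these cells lack the gene long before testing, and earlier living conditions can show up in a later assay. Seedlings kept waiting in wells, for instance, have weaker daily rhythms afterwards, for unknown reasons. Marrow from a global knockout can similarly overproduce osteoclasts when deletion in culture has no detectable effect, possibly because the mutant body primed it.

For that to mislead, however, the genotypes must develop in different surroundings. Your precursors will arise in the same bones, sharing stroma and circulation, so the host's influence reaches both.

Take the second route. Sort the same precursor population from each donor type, plate equal numbers, and compare osteoclast counts within each recipient.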